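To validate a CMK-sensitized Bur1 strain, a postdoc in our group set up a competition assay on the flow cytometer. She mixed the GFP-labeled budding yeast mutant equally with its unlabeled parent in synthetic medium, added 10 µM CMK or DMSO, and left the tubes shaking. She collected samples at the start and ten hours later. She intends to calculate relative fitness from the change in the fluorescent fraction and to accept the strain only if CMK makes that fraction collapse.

Her rule could reject a working strain. Although the cytometer counts individual cells, those cells still spent ten hours in liquid after one dose. Bur1 activity can begin coming back in about one cell cycle, letting the mutant compete for most of the run.

She should base acceptance on agar, where inhibition can hold for days, probably because few cells share plenty of drug. She needs to grow the strains separately, equalize their densities, and spot threefold dilutions, reaching single colonies, onto YPD with 10 µM CMK and YPD with 0.1% DMSO. After two to three days at 30°C, a passing mutant will have grown on solvent but scarcely on drug. The parent should look alike on both.

If she also needs competition data, she can try adding CMK every 20–30 minutes, with matching DMSO additions to the controls. Not every lab sees the same behavior, and support for redosing is only qualitative. She should check it in a mutant-only culture by blotting Rpb1 linker phosphorylation before dosing, at 15 minutes, and later in the run.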